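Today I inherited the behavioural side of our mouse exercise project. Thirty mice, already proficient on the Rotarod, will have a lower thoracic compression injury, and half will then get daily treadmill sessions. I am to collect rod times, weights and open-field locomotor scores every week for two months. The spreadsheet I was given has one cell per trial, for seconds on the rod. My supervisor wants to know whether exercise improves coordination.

What matters most is recording whether each mouse tried, separately from how long it lasted. A single cell makes "would not" look like "could not". If a fraction p refuses regardless of ability, scoring them zero turns a mean m into (1 − p)m and a variance s² into (1 − p)s² + p(1 − p)m². With a third refusing, I would lose a third of any exercise effect. Deleting every zero would instead flatter recovery by removing the weakest mice.

I will fix these steps before surgery.

1. An attempt means gripping with the forepaws and working to stay on. This injury spares the forelimbs, but the definition would fail for a cervical lesion.
2. A blinded operator films each placement and notes grip and effort first.
3. A mouse that tries but cannot support itself is coded as unable and gets 0 s. One that tries and falls later gets its time.
4. A mouse that jumps, never grips or passively lets go gets a rest and up to two retries. I check for pain or illness and test its grip on a cage lid. Continued non-attempts are coded as refusal, with no time.
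5. My columns will be grasp, hindlimb stepping, outcome, retries, latency, weight and open-field score.
6. Session means use all attempts, including inability zeros. Sessions with no attempt are missing.
7. I tabulate refusals by group and week. Since impairment may cause refusal, I rerun the analysis with refusals at zero and state whether the conclusion holds.

The grip criterion has not been validated, nor has this separation been shown to reveal treatment effects. A second blinded rater will recode the videos. I will review zeros from mice that step with weight support, and compare late declines with weight gain. Our sample size must allow for refusals, and open-field scoring stays primary unless a pilot shows good participation.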